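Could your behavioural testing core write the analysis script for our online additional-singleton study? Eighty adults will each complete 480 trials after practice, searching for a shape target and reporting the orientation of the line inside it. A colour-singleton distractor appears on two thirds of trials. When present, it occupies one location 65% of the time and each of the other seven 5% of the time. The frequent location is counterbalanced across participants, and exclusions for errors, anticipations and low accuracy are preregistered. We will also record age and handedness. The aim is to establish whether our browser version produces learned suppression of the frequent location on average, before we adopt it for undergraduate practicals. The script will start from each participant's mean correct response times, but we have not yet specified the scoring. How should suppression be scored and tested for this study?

Each participant will have 320 distractor trials, about 208 at the frequent location and 112 elsewhere. The natural score is mean response time with a distractor at a rare location minus that with one at the frequent location, so I need to ask what else could make that difference positive.

Browser and keyboard delays don't worry me much, because they should affect both conditions alike and cancel within a person. Counterbalancing deals with some screen positions being easier to ignore, and the exclusions are already fixed. Age and handedness are constant within each comparison, so I see no need to adjust for them. Difference scores can rank individuals unreliably, but the question here is about the average, for which eighty people should give good precision.

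Repetition is harder to dismiss. A distractor tends to interfere less when it appears where the previous one did, even without any learning of probabilities. Assuming random trial order, about 43% of frequent location trials will follow a distractor in the same place, against about 3% of rare location trials. A repetition benefit of 30 milliseconds, for illustration, would therefore create a 12 millisecond difference by itself. I expect real learning to contribute too, but the simple score would mix the two. Removing immediate repeats still leaves roughly 118 and 108 trials before other exclusions, so the cost is small.

I would have the script drop those repeats before forming each participant's correct means, calculate rare minus frequent, and test the eighty scores against zero with a two-sided one-sample t test. It would report the mean in milliseconds, its 95% confidence interval and the standardised effect. Subtracting the distractor-absent baseline is unnecessary because it cancels. If the difference is reliably positive, I would be reasonably confident that your browser version produces learned suppression.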